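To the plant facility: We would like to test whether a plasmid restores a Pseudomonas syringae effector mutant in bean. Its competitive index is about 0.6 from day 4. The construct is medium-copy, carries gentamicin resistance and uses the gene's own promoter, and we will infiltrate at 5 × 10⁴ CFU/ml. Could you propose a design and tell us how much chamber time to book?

Thank you for the details. You know how soon the impairment shows, but have no corresponding figure for its reversal. When one process is timed by another that runs faster, it can be declared absent while still under way. People selecting sugar-binding proteins on phage face this when they stop after the conventional few rounds, with real binders still too rare to pick. For you, a four-day booking could leave the complemented strain looking just like the mutant, and prompt needless rebuilding of both.

Please book fourteen days after inoculation. Plasmid rescue of a subtle effector defect can emerge much later than the defect itself, even from the native promoter. Only a couple of effectors support this timing, so regard it as a starting point.

We suggest harvests on days 4, 7 and 14, with day 14 recorded in advance as primary. Prepare separate 1:1 mixtures of wild type with the mutant and with the complemented strain. Three replicates per mixture per harvest means eighteen plants, in each of three experiments. We would report apparently full rescue if the complemented index exceeds the mutant's and is indistinguishable from 1, with the mutant still attenuated.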